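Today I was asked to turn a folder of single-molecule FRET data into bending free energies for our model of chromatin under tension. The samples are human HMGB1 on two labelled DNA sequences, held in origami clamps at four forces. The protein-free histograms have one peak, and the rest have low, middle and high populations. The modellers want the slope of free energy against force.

Ordinarily I would count everything protein adds as bent, but protein and origami together can create middle-FRET background, which would skew that slope. I first need both labelled sequences as free duplexes with protein, under matched conditions. If they lack the middle population, yet it persists across the origami series, including zero force, I will fit it as a fixed-area Gaussian and exclude it from ΔG = −RT ln(A_bent/A_unbent). If it appears on the duplexes or tracks force, I will leave its area free and investigate before supplying energies.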